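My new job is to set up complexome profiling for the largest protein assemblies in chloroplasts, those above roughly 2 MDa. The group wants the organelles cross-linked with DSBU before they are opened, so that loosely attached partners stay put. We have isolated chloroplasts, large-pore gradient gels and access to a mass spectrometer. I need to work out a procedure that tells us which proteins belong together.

Most people would reach for digitonin, then try dodecyl maltoside if the yield disappointed. Both would let me down here. Cross-linked chloroplasts largely resist digitonin, even at 5%, and dodecyl maltoside frees little above 2 MDa. Triton X-100 helps only partly. Perhaps the links lock the crowded thylakoids together, though that is unproven. Extraction is my bottleneck, and the assemblies are already covalently tied, so I should use SDS.

First I'll adjust the chloroplasts to 0.3 µg chlorophyll per µL and give them 1 mM DSBU, with 10% DMSO final, for two hours at room temperature.

Next comes the step that matters most. I'll add an equal volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, making 1% SDS. That stands for 20 minutes at room temperature before I spin it for two minutes at 20,000 × g.

Each large-pore lane gets extract equivalent to 20 µg chlorophyll. SDS charges the proteins, so I'll skip Coomassie in the sample and swap it for 0.1% SDS in the cathode buffer. I'll ramp from 0 to 100 V over 45 minutes, then to 460 V over 18 hours, and slice the lanes for mass spectrometry. One SDS lane will have no DSBU, to check that the heavy signal needs cross-linking.

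For tuning, I'll hold detergent constant and vary DSBU from 0.5 to 5 mM, expecting to settle around 1–2 mM. Staining can mislead, so summed iBAQ and cross-link counts per target slice will decide.

I'll look for known subunits clustering and back new interactions with interprotein links, remembering that absent links exclude nothing. My masses will only be apparent, and good recovery won't establish native structure or activity. The evidence is thin and confined to Arabidopsis, so I'll compare detergents again for any other material.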